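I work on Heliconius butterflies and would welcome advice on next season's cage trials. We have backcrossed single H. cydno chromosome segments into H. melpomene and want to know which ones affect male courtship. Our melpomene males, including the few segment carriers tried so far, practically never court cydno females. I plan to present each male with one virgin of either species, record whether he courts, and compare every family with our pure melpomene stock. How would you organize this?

I would replace most of the cydno females with F1 hybrids. If males reject cydno on several grounds, such as wing pattern and scent, a segment that changes one response may still yield no courtship, and you would miss it.

Begin with a pilot, because this approach rests on limited evidence from flies. F1 females must show the donor cue and be courted occasionally, though clearly less than melpomene females. Males carrying the whole donor chromosome should reverse that order.

Then test half of each family's carriers with F1 females and half with melpomene females, using a fixed observation period. Score the family as the share courting F1 females minus the share courting melpomene females. Look for positive scores by Fisher's exact test, Holm-corrected across families.

Judge those scores against the other carrier families. Carriers may simply be less eager than your pure stock, making ordinary families look shifted beside it.

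Finally, check hits using melpomene females with the suspected cue added, alongside sham-treated females. Treat negative segments as unresolved.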